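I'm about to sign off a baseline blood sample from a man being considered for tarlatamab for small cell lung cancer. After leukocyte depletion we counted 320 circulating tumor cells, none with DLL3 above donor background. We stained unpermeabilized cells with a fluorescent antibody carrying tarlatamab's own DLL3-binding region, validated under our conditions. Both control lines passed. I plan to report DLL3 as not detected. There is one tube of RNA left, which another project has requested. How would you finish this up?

Your planned reading is sound. I would hold a report like this if the antibody recognized DLL3's cytoplasmic tail, because a splice change there might erase the signal while leaving the drug's site intact. Your reagent uses the drug's own binding region on intact cells, so you have already examined the site that matters.

Complete your routine image review, making sure that any cells with DLL3 alone and no leukocyte markers would have been counted. Record the score as 0 of 320, or 0%, together with the reagent and control results.

Then issue the report: "Surface DLL3 was not detected on circulating tumor cells using a reagent directed at the tarlatamab binding site. Expression below the assay's detection limit or at unsampled tumor sites is not excluded."

Tell his oncologist that this is an unfavorable finding to consider with the other clinical information, although it cannot predict his outcome with certainty. Sequencing the tail would not change this interpretation, so you needn't keep the RNA for that purpose.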